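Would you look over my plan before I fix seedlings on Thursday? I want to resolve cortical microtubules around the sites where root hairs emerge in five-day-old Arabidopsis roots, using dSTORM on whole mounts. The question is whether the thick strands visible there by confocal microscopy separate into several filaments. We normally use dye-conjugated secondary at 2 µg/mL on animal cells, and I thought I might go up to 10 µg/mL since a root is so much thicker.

Carrying over an animal-cell dose, or raising it for a thicker specimen, works against you here. In whole Arabidopsis roots, extra fluorescent secondary adds background and makes localizations less precise, blurring the strands you want to separate. Anywhere in the 1-10 µg/mL range you can get a reconstruction without clear microtubules. That warning comes from experience at the bench, with no matched comparison to support it.

After blocking, apply 1.0 µg/mL primary overnight at 4°C. Wash, then give the roots just 0.04 µg/mL of Alexa Fluor 647 F(ab')2 secondary for 3 hours at 37°C. Wash five times, postfix, and mount them intact in oxygen-scavenging buffer with 1% β-mercaptoethanol. With illumination just below the critical angle, expect an estimated resolution of roughly 40 nm.

Other labs' results on concentration are mixed, so check it with Thursday's seedlings. Drop the 10 µg/mL idea and prepare three tubes, at 0.04, 0.1 and your normal 2 µg/mL. Expect one of the dilute tubes to win, and use whichever localizes best with continuous filaments for the root hair images.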